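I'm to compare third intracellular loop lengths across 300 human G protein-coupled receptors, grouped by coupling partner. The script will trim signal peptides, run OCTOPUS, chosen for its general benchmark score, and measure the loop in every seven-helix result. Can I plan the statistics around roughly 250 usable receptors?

That sample size comes from performance on a different mix of proteins, and inherited expectations describe their origin. In calcium imaging, peak sizes expected from an older indicator can be far too high for its successor, making normal animals seem abnormal.

My receptors resemble each other, so a predictor's quirk probably strikes many together. I might keep only 150, and lose whole subfamilies, biasing the comparison.

I can't infer family accuracy from a benchmark, even with profiles and so familiar a fold. Since other labs' results are inconsistent, I'll score several predictors on known members of each large subfamily in our pipeline. Then I'll take topologies from curation or an experimentally constrained consensus, check loop boundaries separately, and calculate power from the receptors actually retained.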